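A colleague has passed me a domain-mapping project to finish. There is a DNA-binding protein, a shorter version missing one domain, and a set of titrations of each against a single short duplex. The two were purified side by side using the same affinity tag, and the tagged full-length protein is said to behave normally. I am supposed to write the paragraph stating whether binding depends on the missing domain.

Repeat the comparison without the tag and on several DNA lengths before writing anything. That comes first for me because normal behaviour of the full-length fusion says little about the shorter one. With its main domain present, a protein may easily spare a surface that the tag obstructs. After the deletion, that surface may be all it has.

I will cleave and repurify both proteins, or, failing that, try the tag at each end of both. Then I will titrate them against roughly 1 nM duplexes of 20, 40 and 60 bp, holding buffer and GC content constant. A domain that seems dispensable on the shortest may matter on the longest.

For each condition I want R, the shorter protein's KD over the full-length KD. If tagged R divided by untagged R departs from one beyond replicate error, my paragraph follows the untagged data. Weaker binding earns "contributes", and only loss under every condition earns "required". The evidence for this artefact is narrow, so that quotient is how I will learn whether it affects us.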